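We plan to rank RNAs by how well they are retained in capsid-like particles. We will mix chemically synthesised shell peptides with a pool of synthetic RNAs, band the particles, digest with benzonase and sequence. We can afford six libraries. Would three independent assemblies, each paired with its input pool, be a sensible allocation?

**Best answer**

Crediting a band's signal to its particles goes wrong if some other carrier is collected too. Cultures of whole lymph nodes, for example, overstate bacterial entry by including organisms in attached vessels.

With shells purified from cells, cellular RNA can survive extraction, CsCl and benzonase independently of capsids, and masquerade as cargo. There you would have to budget libraries for the same gradient position from identically processed, capsid-free cells.

That background needs a cellular source, however, and your ingredients are all synthetic. There are no ribosomes or other host complexes to accompany the particles. Keep your three pairs, and rank the RNAs by enrichment over input.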